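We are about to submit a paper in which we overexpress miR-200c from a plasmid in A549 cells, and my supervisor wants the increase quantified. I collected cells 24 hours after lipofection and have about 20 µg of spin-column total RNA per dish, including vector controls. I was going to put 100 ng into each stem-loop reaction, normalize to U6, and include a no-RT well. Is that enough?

Add a DNase step before anything else. Columns leave plasmid in total RNA, and its precursor sequence can masquerade as mature miR-200c. Your no-RT well could stay empty regardless, because the false signal mostly arises through reverse transcription.

Set up two 20 µL tubes per dish, each containing 5 µg RNA, 2 µL 10× buffer and 40 units RNase inhibitor. Give one 4 units of RNase-free DNase I. Incubate both for an hour at 37°C, bring EDTA to 5 mM, heat for 10 minutes at 75°C, then chill and remeasure.

Use 10 ng per 15 µL reverse transcription, since 100 ng can lower apparent expression against U6.

Subtract the U6 Ct from the miR-200c Ct to get ΔCt. Then 2^(ΔCt treated − ΔCt mock) estimates the exaggeration, which varies too much between assays to predict. A result near one means DNA added little. Verify susceptibility and digestion by running plasmid alone through both versions.

For the paper, report the increase over vector from the digested tubes.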